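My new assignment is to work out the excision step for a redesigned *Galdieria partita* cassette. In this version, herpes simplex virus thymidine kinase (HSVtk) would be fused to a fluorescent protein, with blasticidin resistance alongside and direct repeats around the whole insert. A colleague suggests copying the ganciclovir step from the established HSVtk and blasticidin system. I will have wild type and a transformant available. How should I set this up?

Ganciclovir works in *G. partita* with the established construct, but my fusion falls outside that experience. In *Cyanidiococcus yangmingshanensis* Ha1, cells with HSVtk fused to a chloramphenicol resistance enzyme are only slightly slowed by 2 mg/mL. The fusion may or may not be to blame, so I can't rule out the same trouble here. It would leave me picking survivors that still have the cassette.

I'll begin with a seven-day test in a 24-well plate, using the *Galdieria* medium and temperature I intend to select in. Wild type and transformant will each get drug-free wells, a ganciclovir series reaching 2 mg/mL, and a separate series of 5-fluoro-2′-deoxyuridine (5-FdU) including 10 and 20 µg/mL. I'm including 5-FdU because it kills most of those Ha1 carriers while sparing their parent.

I want a dose that kills the transformant and leaves wild type alive. If ganciclovir provides one, I'll stay with it. If neither does, I'll examine HSVtk sequence and expression and broaden the doses. If only 5-FdU does, I'll select at that dose, allow three weeks, and verify clones by PCR.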